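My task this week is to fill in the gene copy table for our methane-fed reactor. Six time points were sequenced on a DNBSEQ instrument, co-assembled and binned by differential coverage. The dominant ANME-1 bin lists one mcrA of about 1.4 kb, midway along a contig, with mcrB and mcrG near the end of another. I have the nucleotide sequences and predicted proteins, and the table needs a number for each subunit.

Normally I would count protein hits, but that misses uncalled fragments. This mcrA could be a truncated duplicate, with the 1.7 kb operon copy broken by assembly. I will search the raw DNA after mcrG against full-length McrA in six frames and check the short gene for flanking XerC/XerD-type integrases. If both turn up, and the sequences cover the same reference positions with different neighbors, I will enter "probably two." Too little searchable DNA means "unresolved." Only metagenomic assemblies support this pattern, so I would confirm it by PCR.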